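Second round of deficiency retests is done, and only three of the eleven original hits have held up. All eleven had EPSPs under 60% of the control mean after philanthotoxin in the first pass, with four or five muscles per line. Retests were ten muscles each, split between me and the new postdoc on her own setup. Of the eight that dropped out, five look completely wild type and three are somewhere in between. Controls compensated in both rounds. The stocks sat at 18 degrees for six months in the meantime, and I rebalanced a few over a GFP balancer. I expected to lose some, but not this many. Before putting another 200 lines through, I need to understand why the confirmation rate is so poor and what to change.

This is most likely regression to the mean. With four or five muscles, perhaps from only two larvae, some normal lines will fall below 60% by chance, and real hits will look stronger than they are. If just 3% of normal lines cross the cutoff, 200 lines give you six false hits. Three confirmed out of eleven is a reasonable yield.

The other likely contributor is scoring on EPSP alone, which also picks up low baseline transmission, an unusually strong toxin block or a damaged prep. Overstretching during the philanthotoxin incubation can prevent compensation in one larva while that day's controls are fine.

Your existing data should separate these. Plot all first-pass lines against same-day controls, and resample the controls by larva to see how often they would score as hits. If that predicts about five to eight, you have your explanation. Dropouts clustered on particular dates suggest toxin or dissection, and their minis and resting potentials will help tell which. Also split the retests by experimenter. If you both see the dropouts as normal, the second rig isn't responsible. Compare saline recipes between rigs and rounds too, since some mutants fail to compensate at 0.3 to 0.5 mM calcium but recover at higher levels, while controls compensate throughout.

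Six months at 18 degrees is unlikely to matter much, but check whether the five wild-type lines are the ones you rebalanced. If so, you may have kept the wrong chromosome or be misreading larval GFP. Cross them to a lethal allele within the deficiency, and reorder any that complement.

For the next 200, keep the first pass quick, but share one saline, use at least three larvae per line and record minis so you can estimate quantal content. Repeat anything below about 70% on another day from a fresh cross, and only then call it a hit. Tightening the cutoff instead would cost you real genes. Confirm survivors blind, with and without toxin, at ten or more muscles each.

Meanwhile, start mapping your three with overlapping deficiencies. If you screened in low calcium, also test them under voltage clamp at 1.5 mM before calling any gene required. The intermediates deserve one more round, judged without the first-pass data, because some may be real partial effects.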